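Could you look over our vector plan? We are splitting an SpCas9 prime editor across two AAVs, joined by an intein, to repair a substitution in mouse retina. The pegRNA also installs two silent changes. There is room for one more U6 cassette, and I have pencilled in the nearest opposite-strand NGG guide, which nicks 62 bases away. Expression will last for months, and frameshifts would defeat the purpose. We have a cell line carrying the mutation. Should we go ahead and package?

Screen for that cassette first. Your guide recognizes unedited DNA, so both strands can be nicked together, which promotes indels. A guide specific to the edited sequence (PE3b) largely avoids this. Splitting the editor leaves its PAM preferences intact, including weak recognition of NAG, so you may have options that an NGG search missed.

Build the repaired sequence with both silent changes. On the strand opposite the pegRNA protospacer, list every 20-base target followed by NGG or NAG. Retain those where your changes create the PAM or alter the target, with no minimum distance between nicks. Prioritize new PAMs and changes in the ten or so bases nearest the PAM. Your silent changes may improve discrimination.

In the cell line, run replicates of these candidates, your current guide, pegRNA alone and untreated cells. Discard guides that exceed your indel limit or fail to improve on pegRNA alone, then package the one with the highest ratio of correction to indels. Leave the cassette out if none survives.

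Support for NAG nicking guides is limited, and yours could be inactive, which is why the cell test comes before packaging. Measure indels again in retina.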